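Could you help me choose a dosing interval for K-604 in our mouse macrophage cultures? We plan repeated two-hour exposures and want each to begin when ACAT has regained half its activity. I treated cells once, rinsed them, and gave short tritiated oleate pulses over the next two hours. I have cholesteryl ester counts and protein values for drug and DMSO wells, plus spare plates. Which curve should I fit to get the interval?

Collect a new time course before fitting, because these counts will probably give too short an interval. Cholesterol gathers around blocked ACAT, so the first enzyme freed by rinsing has extra substrate. Labeling runs ahead of recovery and can exceed DMSO levels. Dividing by protein cannot correct this.

Use the spare plates to measure activity with cholesterol in fixed excess.

1. Harvest drug and DMSO triplicates before rinsing and at 15, 30, 60, 90 and 120 minutes.
2. Lyse in 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
3. Combine 10 µL lysate with 100 µL mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). Ice for five minutes.
4. Add 10 nmol albumin-bound radiolabeled oleoyl-CoA and shake for ten minutes at 37°C.
5. Extract, separate by TLC and count cholesteryl ester.

Express blank-subtracted activity per milligram as a percentage of time-matched DMSO, and take your interval from the 50% crossing. K-604 inhibition survives this preparation, which your unrinsed wells should confirm.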